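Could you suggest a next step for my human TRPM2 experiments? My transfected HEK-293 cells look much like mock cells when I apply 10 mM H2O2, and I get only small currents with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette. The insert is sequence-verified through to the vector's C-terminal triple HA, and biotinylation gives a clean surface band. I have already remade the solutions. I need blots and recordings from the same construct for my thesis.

Cut the tag down to one HA by inserting a stop codon immediately after the first repeat. Three copies at this end nearly abolish the human channel's peroxide response and strongly suppress ADP-ribose currents, probably by disturbing its NUDT9H domain. The protein still reaches the surface, which explains your reassuring band.

Sequence the mutant, then repeat the imaging and record at 0.2 and 0.6 mM ADP-ribose with calcium unchanged. Function should largely recover, but complete rescue is unproven, so include untagged and mock controls and recheck your blot.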